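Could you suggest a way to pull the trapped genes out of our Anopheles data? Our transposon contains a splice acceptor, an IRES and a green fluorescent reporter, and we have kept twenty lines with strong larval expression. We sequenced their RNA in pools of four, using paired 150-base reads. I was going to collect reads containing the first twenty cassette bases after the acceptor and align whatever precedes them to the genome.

Search for the beginning of the reporter's coding sequence instead. Even bright lines may splice to a cryptic acceptor just before the reporter, discarding both the IRES and your search string. Use enough bases to have no genomic match, search both orientations, and require the mate to match the reporter. Follow each hit upstream until it stops matching the cassette, then trim the cassette bases and map the rest. The junction should follow a cassette AG and meet a host splice donor. Evidence for such bypass is limited, so let these reads establish which acceptor your lines use.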